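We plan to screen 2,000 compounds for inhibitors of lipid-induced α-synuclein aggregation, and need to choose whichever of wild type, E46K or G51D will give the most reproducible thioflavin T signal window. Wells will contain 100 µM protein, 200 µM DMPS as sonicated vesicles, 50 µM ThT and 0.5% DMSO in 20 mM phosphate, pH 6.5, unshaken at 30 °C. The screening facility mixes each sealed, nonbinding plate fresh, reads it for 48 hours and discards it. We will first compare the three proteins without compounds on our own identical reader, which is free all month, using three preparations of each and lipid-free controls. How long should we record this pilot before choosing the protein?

The facility mixes each plate fresh and discards it at 48 hours, so the protein I want is the one that separates most reliably from its background within that time. The pilot has to predict that behavior on an identical reader.

With two lipids per protein, the vesicles should be covered and most of the protein left free to feed growth. Low salt and pH 6.5 favor nucleation on DMPS, so I expect wild type to give a useful rise within two days. The mutations alter membrane binding and nucleation, and either could lag considerably.

If I stopped at 12 or 24 hours, I might favor an early riser over a protein with a wider, steadier window on the second day. If I recorded for a week, a slow variant might overtake the others and finish brightest. That is tempting with a free reader, but the facility would have discarded the plate days earlier, so the reversal could not change my choice.

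Could I be misled by missing the plateau? A curve still climbing at 48 hours is sensitive to differences in lag, but the three preparations will expose that scatter directly. A reproducibly rising signal is also useful, because an inhibitor that merely delays aggregation can look inactive once everything levels off. If all three proteins stay flat, the assay conditions need changing, whatever happens on day five.

Aggregation without lipid should be slow in unshaken, nonbinding wells, and the planned controls cover it. Evaporation should be small under a seal at 30 °C, and two days will reveal as much drift as the screen will suffer. Vesicle variability concerns me more, since a single sonication could make a temperamental protein look dependable.

I would record for 48 hours and choose the protein with the best separation from its lipid-free controls, relative to the scatter across wells and preparations, at the end of that period. I would keep the 0.5% DMSO in every well and use a fresh vesicle batch for each round of three proteins. I am confident about the duration, though less sure that wild type will win.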